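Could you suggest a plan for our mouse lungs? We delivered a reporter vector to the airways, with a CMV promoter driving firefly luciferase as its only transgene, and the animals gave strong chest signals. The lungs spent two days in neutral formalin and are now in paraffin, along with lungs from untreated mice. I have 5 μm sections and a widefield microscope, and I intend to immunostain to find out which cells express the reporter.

Go ahead with the immunostaining. Antibodies can be an unnecessary first step when cells are packed with a fluorescent protein such as TagGFP2 or mScarlet, which can stay visible in lung after paraffin processing. In that case you would dewax, rehydrate, mount with DAPI and look, checking against a stained neighboring section because survival varies between labs. Your only transgene, however, is luciferase. It makes light through an enzymatic reaction with luciferin, so there is no native reporter fluorescence to look for.

Choose an anti-luciferase antibody validated for paraffin sections. Dewax and rehydrate the slides, perform the antigen retrieval recommended for that antibody, and block. Incubate with the primary antibody, wash, apply a fluorescent secondary, wash again and mount with DAPI.

Take untreated lung through the same run, and include a slide without primary antibody. Photograph everything at the same settings. Score cells whose staining clearly exceeds that of matching structures in the controls, and use their position and shape to decide which cell types they are likely to be.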